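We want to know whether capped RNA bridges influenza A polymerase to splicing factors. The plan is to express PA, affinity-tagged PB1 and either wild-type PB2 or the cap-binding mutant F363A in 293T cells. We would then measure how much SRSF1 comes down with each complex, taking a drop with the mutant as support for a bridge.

Recovered SRSF1 could arrive by several routes. As a simple model, write S = T(aC + bP + d). Here T is recovered trimer, C is cap occupancy, P is association with RNA polymerase II (Pol II), a and b are unknown weights, and d covers other contacts.

A fall in S can be assigned to C only if the other terms hold steady. A PB2 blot establishes T alone. Yet in 293T cells, in one or more influenza A backgrounds, F363A leaves T intact while cutting P more than fivefold. Since splicing factors associate with Pol II, S could fall without any cap bridge.

P must therefore be measured too. Purify through tagged PB1 at 42 h, include wild type and a mock, and probe for PB2 and serine-5-phosphorylated Pol II.

C must also really fall. F404A preserves T and P, but there is a strain in which it supports full cap-dependent reporter expression. Each construct thus needs a direct cap-binding assay and a minigenome test against wild type.

Postpone the SRSF1 comparison until a mutant retains both proteins and loses both activities.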